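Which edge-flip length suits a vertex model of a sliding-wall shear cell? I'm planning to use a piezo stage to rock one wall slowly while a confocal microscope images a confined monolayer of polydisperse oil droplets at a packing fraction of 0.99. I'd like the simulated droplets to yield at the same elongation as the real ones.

Fit it to your movies. The usual junction-touching length captures how yielding varies with packing but gets the numbers wrong. Droplets may well flip sooner, although only uncalibrated snapshots and indirect modeling suggest so.

Find the elongation at which deformation accounts for half the shear. Match it by tuning α in ℓ = α√((1−φ)/ρ), where φ is packing fraction and ρ is droplets per area. Expect around 4, twice the classical value. Runs start failing at ℓ√ρ = 0.3, so extrapolate from denser ones. Without high-speed confirmation of early collapse, present α as a tuned model parameter.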